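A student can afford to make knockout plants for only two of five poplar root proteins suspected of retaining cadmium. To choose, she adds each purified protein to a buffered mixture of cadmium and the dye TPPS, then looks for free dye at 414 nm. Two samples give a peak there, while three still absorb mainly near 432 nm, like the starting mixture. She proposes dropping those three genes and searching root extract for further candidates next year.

**Question 1. Do the spectra justify dropping the three genes?**

They do not. A protein may take the cadmium and also bind the freed TPPS, pushing its absorbance to longer wavelengths. The bands lie just 18 nm apart, so a true binder can look inactive. Her shortlist may therefore reflect which proteins leave the dye alone. Raising the protein concentration is likely to deepen the masking. She needs to retest all five with SDS, which suppresses dye binding.

**Question 2. How should she obtain readings she can use?**

She should let the 432 nm band develop in 50 mM HEPES–NaOH (pH 8.0) with 2 µM TPPS and 6 µM cadmium sulfate, then include 0.1% SDS.

For each candidate, she should compare cadmium-free dye with and without protein, in both the presence and absence of detergent. She begins at 0.1% and adopts the lowest SDS level that preserves the 414 nm maximum at her greatest protein concentration.

Keeping those final reagent concentrations, she then scans about 0.05 mg/mL protein over 400–450 nm. Relative to a blank lacking protein, a binder raises 414 nm and lowers 432 nm. Lysozyme at 0.1 mg/mL supplies a negative control. EDTA added alongside each candidate must produce the 414 nm peak, showing that release would be visible.

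Next year's extract should pass through a detergent-free size-exclusion column before meeting the reagent, with detection at 225 and 414 nm. She must verify dye recovery and complex stability after mixing, which dilutes SDS and can change pH, and collect fractions separately without reagent.

**Question 3. Can she then knock out the two with the largest signals?**

Signal size is insufficient because the assay is qualitative. It has had little validation, SDS may unfold a candidate, and weak or slow binding can be missed. Excess cadmium may also occupy scarce sites without releasing dye. She should confirm hits and important exclusions by isothermal titration calorimetry, omitting dye and detergent, before choosing genes.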